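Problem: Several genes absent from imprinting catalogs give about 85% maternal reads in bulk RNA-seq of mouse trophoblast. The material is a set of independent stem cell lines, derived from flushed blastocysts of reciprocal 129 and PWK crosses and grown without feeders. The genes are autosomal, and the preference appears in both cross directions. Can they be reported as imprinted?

These lines came from blastocysts that never implanted, so no decidua was ever attached to them. Maternal bias is ambiguous in dissected placenta, where maternal cells from the invasion front contribute transcripts that a bulk decidual reference underestimates. Here every cell descends from the embryo, and the allele counts can be read in the ordinary way.

For each gene, take the 129 allele's share in lines with a 129 mother and subtract its share in lines with a 129 father. A maternal share of 85% in both directions gives 0.85 − 0.15 = 0.70. Call genes whose absolute score is at least 0.4, statistically significant and consistent across independent lines. The reciprocal design separates parental origin from strain preference, while replication guards against a line that has randomly silenced one allele. Check known imprinted genes as positive controls.

Report the passing genes as showing imprinted, maternally biased expression in trophoblast stem cells. No decidual subtraction or tissue staining is needed to support that statement.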